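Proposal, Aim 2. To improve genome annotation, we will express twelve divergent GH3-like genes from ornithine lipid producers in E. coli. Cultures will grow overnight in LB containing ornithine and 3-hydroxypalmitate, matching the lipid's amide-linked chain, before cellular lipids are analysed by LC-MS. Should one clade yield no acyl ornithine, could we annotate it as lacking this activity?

Review. This design lets a living host decide what reaches the enzyme. In any such test, a blank may reflect the supply as easily as the catalyst. An active GH3-like enzyme can make nothing detectable in E. coli, probably for want of free fatty acid, and feeding may fail because incoming acid becomes acyl-CoA. The chosen acid may also be a poor substrate, despite the lipid's structure. Although the evidence comes from one enzyme, you risk mislabelling a whole working clade.

Please screen crude lysates first, adding 5–10 mM ATP, 10 mM MgCl₂, ornithine and fatty acid dispersed in Triton X-100. Incubate at pH 8 and 30°C for 30–60 minutes, beside an empty-vector extract. Give each lysate palmitate as well as the hydroxy acid, separately, since the non-hydroxylated chain can give a far stronger signal.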